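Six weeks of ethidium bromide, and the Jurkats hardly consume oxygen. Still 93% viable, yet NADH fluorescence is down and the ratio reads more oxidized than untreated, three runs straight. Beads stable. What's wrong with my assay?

Quite possibly nothing. NADH rises after acute respiratory inhibition, but chronic mtDNA depletion can do the opposite, leaving lower NADH, similar or higher flavin and a more oxidized ratio. The direction varies between systems, so confirm it in your Jurkats with the checks below. Much of the fluorescence comes from protein-bound mitochondrial NADH, so a smaller pool or less binding can dim cells that barely respire. Pyruvate in the medium also reoxidizes cytosolic NADH. Stable beads argue against drift, though they can't exclude one important artifact, which is retained ethidium spilling into your flavin channel.

I'd work through it in this order:

1. Look at the channels separately in your existing data. If NADH is down and flavin is flat or lower, adaptation is likeliest. Higher flavin can also be real, but look near 600 nm for ethidium. Should the two signals track together, use a narrower green filter and repeat after several days of washout, rechecking mtDNA because it can rebound. Spillover would inflate the ratio, but wouldn't explain lower uncompensated NADH.
2. Test the range in both cultures. Give separate aliquots oligomycin (titrate 1 to 10 µM), 1 µM rotenone or about 1 µM FCCP for five to ten minutes, or until the signal plateaus. Untreated cells should brighten in NADH with oligomycin or rotenone and dim with FCCP. Depleted cells that stay dim and barely respond fit a real loss of respiration-linked signal. If the untreated cells don't respond either, troubleshoot the drugs and handling.
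3. Match the media. If only the depleted cells get pyruvate and uridine, give both cultures 1 mM and 50 µg/mL, respectively, for a few days, then measure in identical buffer. A rise in NADH after 30 to 60 minutes without pyruvate implicates the supplement. Also compare both after 45 to 60 minutes with and without 10 mM glucose. Depleted cells depend on glycolysis, so glucose-free buffer can widen the gap.
4. Match size and handling. Compare live singlets within the same scatter gate, since smaller cells are dimmer. Keep suspensions dilute and mixed, because respiring controls can turn hypoxic and brighten as they sit.

If the result survives, measure NAD+ and NADH in extracts to distinguish a smaller pool from a truly more oxidized one. Report both channels and the inhibitor responses, because a high baseline ratio can accompany either active or defective respiration.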